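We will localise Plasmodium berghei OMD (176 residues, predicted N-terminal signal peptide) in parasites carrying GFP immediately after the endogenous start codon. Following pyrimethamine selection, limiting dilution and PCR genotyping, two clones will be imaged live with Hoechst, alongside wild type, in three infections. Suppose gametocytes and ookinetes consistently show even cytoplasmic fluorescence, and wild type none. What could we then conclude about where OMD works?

Your dark wild type and consistent clones would make the fluorescence convincing, but the position of the tag matters here. A signal peptide normally works at the N terminus, where it is recognised as it emerges from the ribosome and directs the protein into the endoplasmic reticulum. Inserting GFP after the start codon puts roughly 240 residues ahead of it. Internal signals can sometimes function, but this one is likely to target poorly, leaving the fusion in the cytosol. Even if it engages and is cleaved, the upstream GFP could remain on the cytosolic side while untagged OMD enters the secretory pathway. Either outcome could account for the entire pattern, reproducibly in every clone and infection.

Because you are modifying the endogenous gene in a haploid parasite, mistargeting could also remove all functional OMD. Seeing gametocytes and ookinetes would not exclude that, since they might form normally yet fail in motility or transmission. Conversely, normal transmission would not prove that GFP remained attached to the working protein.

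You could conclude that the locus is expressed in gametocytes and that GFP is present in ookinetes, possibly partly by carryover, but not that OMD works in the cytoplasm. The even signal is most likely a tagging artefact, and a secretory compartment, the surface or the exterior remains more plausible. I would put the tag at the C terminus or just after the predicted cleavage site, check for intact fusion by immunoblot, and confirm normal gliding and oocyst formation. An antibody against native OMD would provide independent localisation.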